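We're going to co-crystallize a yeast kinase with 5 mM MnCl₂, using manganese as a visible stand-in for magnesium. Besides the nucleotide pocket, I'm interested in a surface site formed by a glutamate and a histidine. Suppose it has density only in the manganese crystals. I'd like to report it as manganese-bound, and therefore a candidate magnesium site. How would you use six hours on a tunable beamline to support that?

Take a fluorescence spectrum at about 12 keV, then collect just below and above the edge of manganese and of every other metal it reveals. Look particularly for zinc. A surface site can require manganese salt to fill and yet give its stronger anomalous peak at the zinc edge, with no zinc in the recipe. Whether kinases behave this way is unknown, but manganese-edge data alone would leave a mixture undetected.

After scanning to locate the edges, use about 6.50 and 6.60 keV for manganese. If zinc fluoresces, add 9.60 and 9.70 keV on the same crystal. Make the anomalous difference maps with one set of phases and one resolution cutoff. To compare them, start by trying sulfur scaling: divide the site peak by the mean peak of well-ordered sulfurs, then multiply by 0.8 near the manganese edge or 0.4 near the zinc edge.

Look for an increase within each pair. Don't pick the metal by the tallest peak in σ, since noise differs between datasets and manganese contributes at both zinc energies.

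If both pairs show a jump, describe the site as mixed. If only the manganese pair does, report manganese and propose your candidate magnesium site.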